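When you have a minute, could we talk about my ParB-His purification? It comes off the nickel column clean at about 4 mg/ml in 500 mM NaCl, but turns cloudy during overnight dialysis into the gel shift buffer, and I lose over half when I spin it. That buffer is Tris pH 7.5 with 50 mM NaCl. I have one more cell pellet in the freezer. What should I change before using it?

I'd stop dialyzing into the gel shift buffer. The drop to 50 mM NaCl is the likeliest cause, since ParB proteins often precipitate when concentrated in low salt. Store it in high salt and dilute it straight into the binding reactions, where you only need nanomolar to low micromolar protein.

For the last pellet, I'd do this:

- Keep the lysis and nickel steps as they are, and add 1 mM EDTA to the eluted fractions to catch leached nickel, which can aggregate His-tagged proteins.
- Remove the imidazole the same day on a desalting column, into 20 to 50 mM Tris pH 8, 300 to 500 mM NaCl and 10% glycerol. Include 1 mM DTT if your protein has cysteines.
- Spin for ten minutes in the cold, measure the concentration, and flash freeze single-use aliquots for storage at -80°C.
- Make serial dilutions in storage buffer and add 2 µl per 20 µl reaction. That contributes 30 to 50 mM NaCl to every lane, so reduce the salt in the binding buffer accordingly. BSA at 0.1 mg/ml limits losses to the tube.

Before committing the whole eluate, exchange small samples into 150, 300 and 500 mM NaCl, leave them cold for a few hours, then spin and compare the supernatants. If only the low salt samples lose protein, you have your answer. If they all do, check these:

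- The pH may be too close to the tagged protein's calculated pI, so move at least one unit away. Tris rises by about half a unit in the cold.
- The stock may be too concentrated, so dilute it to about 1 mg/ml before exchanging.
- An A260/A280 well above 0.7 suggests bound nucleic acid, which a 1 M NaCl wash or heparin column should remove.

If you still have the supernatant from the cloudy prep, try it on a parS probe first. Even 1 mg/ml is roughly 30 µM, enough for plenty of gel shifts.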